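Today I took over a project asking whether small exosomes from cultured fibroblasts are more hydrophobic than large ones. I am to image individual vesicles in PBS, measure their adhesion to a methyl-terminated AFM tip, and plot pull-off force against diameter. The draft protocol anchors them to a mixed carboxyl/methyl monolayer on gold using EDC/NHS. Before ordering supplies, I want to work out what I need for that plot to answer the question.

An exosome's measured size can depend heavily on the surface holding it. Some exosomes are taller and more numerous on poly-L-lysine/glutaraldehyde mica than on the gold in this draft. Their diameter from volume is about half as large on the gold, and further from the electron microscopy value. A volume correction therefore won't secure my horizontal axis. I could be assigning forces to the wrong sizes, or missing the large vesicles altogether.

I will cleave mica and add 100–200 µL of 0.01% (w/v) poly-L-lysine, then 100–200 µL of 0.2% glutaraldehyde, then 15 µL of exosomes. Each gets 30 minutes, followed by a rinse in PBS at pH 7.2. The sample stays in PBS, and I will image within 24 hours, starting with tapping mode and a 0.12 N/m cantilever.

For each vesicle I need its height H and its tip-corrected width at half height D. My diameter estimate is (D²H)^(1/3). Height alone would be too small, since these particles are only about two-thirds as tall as they are wide even on mica.

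Next I will collect force curves at each vesicle's center with the calibrated methyl tip, holding load, contact time and retraction speed constant. Curves on the background will help me recognize misses. It has not been shown that this attachment preserves membranes or stiffness, so I will describe the forces as those of vesicles on coated mica.

If the group wants to retain the gold, I will put equal volumes of one stock on both supports, in duplicate with buffer-only blanks, and compare counts per area, heights and widths under identical imaging. Electron microscopy will decide which sizes fit, because light scattering overemphasizes large particles. Unless the gold fits the stock at least as well, I will build the plot on coated mica.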